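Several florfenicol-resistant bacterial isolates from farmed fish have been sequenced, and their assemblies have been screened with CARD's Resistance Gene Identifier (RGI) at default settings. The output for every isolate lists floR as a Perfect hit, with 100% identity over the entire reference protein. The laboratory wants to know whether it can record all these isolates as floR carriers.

RGI derives a bitscore from each protein alignment, and substitutions lower that score. Under a tight cutoff, even a complete, 99%-identical floR can become Loose and drop from view. A missing gene therefore calls for including Loose hits, checking identity and coverage, and consulting a second tool.

Here, however, every isolate has a Perfect hit. With no substitutions, no score was lost, and with no negative isolates, no carrier can be hidden. Adding weaker hits cannot change the count. Record floR as present in all of them from the default output, citing the RGI and CARD versions.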